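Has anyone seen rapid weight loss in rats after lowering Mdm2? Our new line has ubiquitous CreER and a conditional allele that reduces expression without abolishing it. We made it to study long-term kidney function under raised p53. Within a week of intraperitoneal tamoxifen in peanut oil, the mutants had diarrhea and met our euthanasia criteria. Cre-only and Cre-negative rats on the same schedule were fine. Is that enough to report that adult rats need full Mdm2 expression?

Not yet. You have shown that they become ill when Mdm2 falls during a course of abdominal injections. In mice whose MDM2 lacks ligase activity, that procedure can make a survivable state appear fatal by injuring the bowel, whereas equal subcutaneous doses are tolerated and recombine similarly. Neither of your control groups has primed p53, so neither can detect such an interaction.

Ask your veterinarian and ethics committee about a small comparison of routes. Keep your rat dose, stock and schedule fixed, and move the injection to rotating sites under the skin of the back. Weigh daily with the same humane endpoints. Look at gut histology around days 5 and 10, and compare allele switching and p53 accumulation between routes at matching times. If equally recombined rats stay well, your lethality depended on delivery. Check recombination again when the kidney study ends, as unswitched cells may expand.

Be aware that the mouse evidence is slim and may not carry over to rats. Changing route also will not save animals that lose Mdm2 entirely.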